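When a damage marker vanishes, has the damage gone? I have been reading about galectin-8, a protein that gathers on torn membranes inside cells. In macrophages, the calcium chelator BAPTA-AM erases that signal although the tears persist or worsen, probably because recruitment needs local calcium leaks. What I take from this is that a treatment can disable the reporting of an event while the event carries on.

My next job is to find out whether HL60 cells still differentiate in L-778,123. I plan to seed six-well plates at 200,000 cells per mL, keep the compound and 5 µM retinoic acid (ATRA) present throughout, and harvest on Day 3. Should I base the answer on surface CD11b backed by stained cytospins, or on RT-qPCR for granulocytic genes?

The first option needs drugged cells to move a marker into place, and if a drug hinders that movement, absence tells me little. CD11b must reach the surface much as galectin-8 must reach a tear. L-778,123 inhibits prenylation, on which vesicle traffic depends, and that is probably why it suppresses the stain. I could not have guessed that it also prevents nuclear lobulation. The cytospins would therefore second a false verdict of blocked differentiation.

I will make the call from ITGAM, ITGB2 and JAML mRNAs, using a verified stable reference. They should rise well above untreated and compound-only levels and follow ATRA plus vehicle. Because transcripts cannot establish maturity, I will duplicate both ATRA arms and wash out both agents at 24 hours. There I expect surface CD11b and respiratory burst to develop, even though the nuclei stay round.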